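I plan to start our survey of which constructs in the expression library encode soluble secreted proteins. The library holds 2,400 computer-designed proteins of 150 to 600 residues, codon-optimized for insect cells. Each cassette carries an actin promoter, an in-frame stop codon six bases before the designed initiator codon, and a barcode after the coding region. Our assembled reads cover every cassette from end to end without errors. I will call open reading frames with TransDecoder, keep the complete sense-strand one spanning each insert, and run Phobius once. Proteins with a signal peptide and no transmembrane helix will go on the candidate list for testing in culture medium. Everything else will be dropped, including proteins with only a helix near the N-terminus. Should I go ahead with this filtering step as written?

Since anything dropped here never gets tested, I want to know whether either program could systematically lose real secreted proteins.

My first concern is the start codon. TransDecoder can extend a reading frame upstream of the intended initiator, and extra residues could bury a signal peptide or make it look like a membrane helix. Here, though, an in-frame stop sits six bases before the designed start. The frame cannot run back into the actin promoter, so Phobius should see the intended N-terminus.

Could the frames be truncated or simply wrong? The assemblies are complete and error-free, which rules out missing ends and sequencing frameshifts. The shortest design, at 150 residues, clears the default minimum of 100. Codon optimization can leave long antisense frames, but keeping the complete sense frame spanning the insert excludes them. The barcode lies after the coding region, so it does not alter the signal peptide.

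I also wonder whether designed sequences might look noncoding. TransDecoder learns its coding model from the input, however, and these inserts share a codon optimization, which should favor them. It does not require homology to natural proteins, and an insert without a call would be evident when selecting each one's frame.

That leaves discarding proteins with only an N-terminal helix. Signal peptides and membrane anchors both have hydrophobic cores, but Phobius models them as competing explanations precisely to separate them. With the correct N-terminus, a helix call favors an uncleaved anchor, which is not what you want in the medium. Some borderline designs may be misclassified, but nothing stated suggests a systematic failure. Signal peptide features are broadly conserved in insects, and rerunning a deterministic prediction would change nothing.

Finally, a signal peptide does not guarantee folding or release, but your test of the culture medium addresses that.

Yes, I would go ahead as written. I am confident that the translations will be right, and fairly confident that the list will capture most of the conventionally secreted, soluble designs.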